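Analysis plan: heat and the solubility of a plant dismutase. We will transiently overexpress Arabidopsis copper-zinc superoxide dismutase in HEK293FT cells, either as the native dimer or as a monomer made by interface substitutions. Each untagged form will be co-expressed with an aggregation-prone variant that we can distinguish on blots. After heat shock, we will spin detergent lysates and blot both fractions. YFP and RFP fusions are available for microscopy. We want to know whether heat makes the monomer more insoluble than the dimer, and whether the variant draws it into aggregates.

The monomer is being treated as soluble until challenged, yet no sample contains it alone and unheated. Overexpressed, untagged human SOD1 monomer F50E/G51E becomes about as insoluble as the disease mutant A4V by 48 hours, although its fluorescent fusions look soluble. A plant monomer might or might not do the same, so the analysis will proceed in this order.

1. We will fractionate the exact untagged monomer alone, beside plant wild type and A4V as an aggregating standard. Cells, DNA dose, harvest time and detergent will match the main experiment. We will compare pellet-to-supernatant ratios over three repeats, and microscopy will not replace this comparison.

2. We will judge heating against each construct's own unheated ratio. We will read pelleted monomer as insolubility induced by the variant only if its baseline, under the same heat treatment, is near wild type and rises with the variant at matched total DNA.

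3. If the baseline is high, we will reduce expression and fractionate again, since a lower dose is no guarantee of solubility.

4. If we keep a monomer with a high baseline, we will measure it with and without the variant at 24 and 48 hours. No fixed background will be subtracted, because co-expression can shift it. Human monomer and G85R lower each other's insoluble amounts at 24 hours, yet both pellet at 48.

5. For such a monomer we will also seek independent evidence of association, treating cells expressing the fusions with 0.1% saponin for 30 minutes before fixation and scoring monomer retained in variant inclusions. Retention agrees only partly with pelleting and need not be the truer measure.

6. We will image each fusion alone and swap the tags, counting any tag-dependent result as inconclusive.

If the plant monomer alone pellets well above wild type, we will report that baseline and claim recruitment only with independent support.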